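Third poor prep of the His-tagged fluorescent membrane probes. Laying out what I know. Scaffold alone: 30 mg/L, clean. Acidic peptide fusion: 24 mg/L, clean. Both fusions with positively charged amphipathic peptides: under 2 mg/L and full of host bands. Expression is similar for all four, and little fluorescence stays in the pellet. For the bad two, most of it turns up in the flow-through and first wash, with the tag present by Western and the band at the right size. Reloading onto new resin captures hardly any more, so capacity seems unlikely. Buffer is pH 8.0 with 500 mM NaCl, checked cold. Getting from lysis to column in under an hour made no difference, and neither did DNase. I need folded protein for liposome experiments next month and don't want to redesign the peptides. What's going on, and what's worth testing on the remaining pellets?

My best guess is that the cationic helices bind lipid or LPS, or self-associate, forming soluble complexes that hide the tag. Host proteins then fill the empty resin. RNA binding is also possible, since DNase wouldn't remove it.

Try sarkosyl first, a mild anionic detergent that can restore binding without unfolding. Mix unclarified lysate with 0.2% sarkosyl and EDTA-free protease inhibitors for 15 to 18 hours at room temperature. Clarify, load, and include 0.2% during elution.

Test it on part of one pellet's lysate alongside untreated, 1% CHAPS, 1 M NaCl, Benzonase (at low salt with magnesium) and 2 M urea, then batch bind and compare unbound fluorescence. Rescue by detergent would suggest lipid or self-association, while salt or nuclease would suggest nucleic acid. A 6 M guanidine aliquot, read by gel after precipitation, will check for tag masking.

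Detergent disturbs liposomes, so remove sarkosyl by thorough dialysis, or CHAPS by washing and gel filtration. Check brightness, clipping and aggregation, with identically treated scaffold as a liposome control. If nothing works, try cation exchange, then denaturing purification with on-column refolding.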